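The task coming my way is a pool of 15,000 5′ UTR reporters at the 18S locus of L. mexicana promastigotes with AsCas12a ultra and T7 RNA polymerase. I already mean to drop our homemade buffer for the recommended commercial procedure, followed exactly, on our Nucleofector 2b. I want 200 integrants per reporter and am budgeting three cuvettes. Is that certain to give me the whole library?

It is the right procedure, but three cuvettes leave no margin. The Lonza Basic Parasite kit protocol does outyield Tb-BSF some twenty times in this system. Its rate of about 1% extends to small pools, while even coverage of 15,000 variants is unproven.

I will pilot one kit cuvette on X-001, with 10⁸ cells and 10 µg each of linear donor and crRNA-4 template in 120 µL, and plate limiting dilutions at once. Then I will run 3 million ÷ (10⁸ × measured efficiency) cuvettes and sequence the pool for missing reporters.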